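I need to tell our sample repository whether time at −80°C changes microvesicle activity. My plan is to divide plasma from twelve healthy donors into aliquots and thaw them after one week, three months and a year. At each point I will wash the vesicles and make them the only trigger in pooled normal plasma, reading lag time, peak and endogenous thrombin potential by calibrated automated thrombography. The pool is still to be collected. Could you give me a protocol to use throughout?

A quick run could give the wrong storage effect by counting only the most active aliquots. Healthy-donor vesicles mostly produce curves that are unfinished at 90 minutes, even without corn trypsin inhibitor (CTI), because the pool's tissue factor pathway inhibitor (TFPI) damps them. Those curves have no thrombin potential and overestimated peaks, and lags past about 20 minutes repeat poorly. Discarding them biases the comparison between storage times.

Use this protocol from the first time point.

1. Collect the pool without CTI in tubes that cause little contact activation. Monovette 0.106 M citrate tubes are one workable choice.
2. Wash each aliquot's vesicles and concentrate them tenfold from plasma.
3. Incubate the pooled plasma with inhibitory anti-human TFPI antibody. One against the C-terminus works at 100 µg/mL for 15 minutes at 37°C. Steps 1 and 3 belong together, since blockade still leaves curves unfinished when CTI is present.
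4. Add no phospholipid, because it could shrink or erase a difference between storage times.
5. In duplicate, mix 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline containing 0.5% albumin.
6. Use identically treated plasma in the calibrator wells, and put a vesicle-free blank in treated plasma beside your weakest sample.
7. Warm for 10 minutes at 37°C, add calcium and fluorogenic substrate, and record for 90 minutes.

You may ask whether this is sure to work. For vesicles from frozen healthy-donor plasma, you can rely on the approach to shorten lags and give complete curves with close duplicates. Its performance with a different pool or antibody isn't established, so your particular reagents need the check in step 6. Do that on spare aliquots now. When the blank stays flat and the weakest curve returns to baseline, reserve enough of that pool and antibody for the year and start the series.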